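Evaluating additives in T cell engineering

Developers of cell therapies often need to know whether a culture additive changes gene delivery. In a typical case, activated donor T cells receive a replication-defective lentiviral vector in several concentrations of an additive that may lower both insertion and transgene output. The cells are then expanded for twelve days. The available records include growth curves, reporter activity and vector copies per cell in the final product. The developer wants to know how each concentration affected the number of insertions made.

The usual approach compares final copy numbers, since free vector DNA has been diluted by then, but those numbers also reflect which cells multiplied. If expression slows growth, control cultures lose copies while silenced cultures retain them. An additive that reduces insertion can then appear neutral or even helpful. An integration-specific assay on the final product has the same bias.

Insertion should instead be measured around day 3 by nested Alu-LTR qPCR, with primers suited to the vector and normalization to a single-copy gene. Let I(d,t) be integrated copies per cell at dose d on day t. The dose-response is fitted to I(d,3)/I(0,3).

The assay is repeated on the same cultures around day 7 to give retention, R(d) = I(d,7)/I(d,3). The later harvest exaggerates relative insertion by R(d)/R(0). If this factor rises with dose, late counts describe only the copies that persisted. If retention is similar across doses, a late harvest is acceptable.

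Such selection has been inferred with HIV reporters in cells from few donors, and it may not occur with a therapeutic transgene. The paired harvests test for it directly, and adjacent days can be added when precision matters.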